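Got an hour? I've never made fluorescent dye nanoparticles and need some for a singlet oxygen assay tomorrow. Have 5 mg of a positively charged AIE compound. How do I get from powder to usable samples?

An hour is enough for nanoprecipitation. Dissolve about 1 mg in DMSO to make a 1 mM stock, allowing for the counterion's mass. Inject 50 µL quickly into 4.95 mL of vigorously stirred water, giving 10 µM, and leave it in the dark for 20 minutes.

Look for brighter emission than at 10 µM in DMSO, with no sediment, and check DLS if available. Cationic dyes sometimes stay dissolved. If yours does, try titrating in potassium hexafluorophosphate until emission levels off, as its charge-diffuse anion pairs with the dye. Iodide also promotes assembly but reacts with singlet oxygen. If that fails, or the dye clumps, inject 1 mg dye with 2 mg DSPE-PEG2000 in 1 mL THF into 10 mL water, sonicate, and evaporate the THF.

Practise today and mix fresh samples tomorrow, avoiding filters, which can bind the dye. Use about 50 µM ABDA, following its absorbance at 378 nm, with dark, probe-only and Rose Bengal controls at matched DMSO and salt content.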